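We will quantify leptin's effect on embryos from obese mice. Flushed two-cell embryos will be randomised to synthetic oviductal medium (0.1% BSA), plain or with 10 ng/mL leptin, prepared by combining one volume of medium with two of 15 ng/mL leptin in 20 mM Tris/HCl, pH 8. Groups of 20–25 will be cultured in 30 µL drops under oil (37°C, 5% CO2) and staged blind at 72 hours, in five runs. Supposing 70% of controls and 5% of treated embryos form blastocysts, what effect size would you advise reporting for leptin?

I start with what a blastocyst count responds to, which is anything that stops cleavage or cavitation. The leptin arithmetic works, since two parts at 15 ng/mL in three gives 10 ng/mL. But that means two thirds of each treated drop is Tris buffer, while the controls get full-strength medium.

Could Tris itself be harmful? At about 13 mM it might be, and it will alter the buffering, although the CO2 will pull the pH down from 8. The larger problem I see is what it replaces. Salts, bicarbonate, energy substrates and BSA all fall to one third. Taking the medium as roughly 280 mOsm and the buffer as roughly 30, I estimate about 110–115 mOsm in the treated drops. That is severely hypotonic, far below what two-cell embryos normally tolerate in prolonged culture.

If I left out the leptin altogether, I would expect those embryos to swell and mostly arrest or degenerate. The dilution alone could readily explain a fall from 70% to 5%, and it would recur in all five runs.

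I would therefore report no effect size for leptin. The 65 percentage point drop describes leptin plus heavily diluted medium, and most likely reflects osmotic and nutritional damage. I would repeat with a concentrated stock, such as 10 µg/mL diluted 1:1,000 into complete medium, give controls the same vehicle, and confirm matching osmolality and equilibrated pH. Adding a Tris control to the present recipe would expose the artefact, but would probably leave too few blastocysts to measure leptin's effect.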